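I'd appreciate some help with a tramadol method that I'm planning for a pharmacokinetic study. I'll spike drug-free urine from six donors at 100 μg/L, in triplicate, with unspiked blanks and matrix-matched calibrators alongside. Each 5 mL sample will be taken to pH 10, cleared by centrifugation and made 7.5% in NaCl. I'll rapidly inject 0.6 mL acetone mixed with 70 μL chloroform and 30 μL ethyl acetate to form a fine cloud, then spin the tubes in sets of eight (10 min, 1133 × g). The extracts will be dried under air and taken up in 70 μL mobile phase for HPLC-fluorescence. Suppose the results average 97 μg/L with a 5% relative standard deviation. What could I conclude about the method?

At pH 10, tramadol is mostly uncharged, and salt helps drive it into the organic droplets. The fine cloud has such a large surface area that partitioning reaches equilibrium within seconds. The first tube in a set waits longer than the eighth, but both have finished extracting before they spin, so that delay should not matter.

You could conclude that the method is accurate and repeatable at 100 μg/L, with about −3% bias and 5% variation across six urines, and selective if the blanks are clean. The 97% is recovery relative to your matrix-matched calibrators. That comfortably meets the usual 15% limits and supports validating the rest of your study's concentration range.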